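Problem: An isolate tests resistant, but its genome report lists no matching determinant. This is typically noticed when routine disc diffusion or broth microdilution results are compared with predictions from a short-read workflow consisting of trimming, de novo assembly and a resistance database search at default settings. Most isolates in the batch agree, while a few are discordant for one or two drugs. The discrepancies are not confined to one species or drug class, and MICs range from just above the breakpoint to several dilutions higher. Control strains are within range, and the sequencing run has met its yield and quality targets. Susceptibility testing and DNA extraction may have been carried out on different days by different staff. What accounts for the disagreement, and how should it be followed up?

Scattered discrepancies usually have several causes, and the MIC is the best way to sort them. Results one dilution above the breakpoint are often ordinary test variation. Strong resistance more often means a mechanism the search doesn't cover, or that the tested and sequenced cultures differed.

First, repeat the MIC from a purity plate, confirm the species, and save DNA from that same subculture. If the resistance disappears, suspect the original test, a mixed culture or an unstable plasmid. Check the species' expected intrinsic resistance too.

Meanwhile, rerun the genome through AMRFinderPlus with the organism specified, or ResFinder with PointFinder. Default searches often omit mutations such as those in gyrA and parC. Porin loss, efflux regulators and ampC promoter changes may need manual comparison with a susceptible relative.

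Relax assembly thresholds to about 80% identity and 40% coverage to recover genes that were split across contigs. Search the reads directly with KMA or ARIBA as well, because assembly occasionally drops a gene or its whole plasmid from both the contigs and the graph, even in a good run.

If resistance persists unexplained, sequence the matched DNA to expose a swap or plasmid loss, adding long reads for insertions and amplifications. Report confirmed resistance according to the phenotype, even when no mechanism is found.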